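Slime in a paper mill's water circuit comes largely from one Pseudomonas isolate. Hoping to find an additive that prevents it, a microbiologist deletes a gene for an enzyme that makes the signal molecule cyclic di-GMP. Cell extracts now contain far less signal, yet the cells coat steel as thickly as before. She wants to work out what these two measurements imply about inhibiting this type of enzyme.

Suppose two copies supply amounts a and b. Extracts measure P = a + b, but slime may depend on a alone. If b greatly exceeds a, deleting copy B collapses P and spares slime. Deleting A barely changes P yet reduces slime, as would inhibiting both. One knockout therefore cannot exclude the family.

So find every copy by protein similarity, and measure signal and slime in each mutant, keeping those with normal signal. Acinetobacter baumannii's two PPK1 enzymes divide this way, but findings across labs are mixed, so check your isolate.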